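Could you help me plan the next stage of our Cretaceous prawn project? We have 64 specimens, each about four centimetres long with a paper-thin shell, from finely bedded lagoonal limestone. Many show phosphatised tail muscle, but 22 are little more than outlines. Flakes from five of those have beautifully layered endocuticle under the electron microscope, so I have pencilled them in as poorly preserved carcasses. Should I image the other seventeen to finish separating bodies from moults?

Save the microscope time and change those five to "indeterminate". Shells this thin can be shed with their inner laminae intact, so more images would not settle anything. Your outlines may well be moults.

Start by checking, bed by bed, that muscle is routine in comparable prawns. If the outlines come from layers that seldom preserve it, their emptiness proves nothing.

Next, go over all 22 in white light and 365 nm ultraviolet. Wherever you find no muscle, collect spectra from several spots of roughly one square millimetre through a 410 nm long-pass filter. Divide each by its maximum and compare it with muscle and cuticle on your fleshy specimens. Both glow, so judge the curve's shape.

Then look for a missing carapace on an otherwise connected sternum, limbs and pleon. Trust that pattern only with evidence of still water and prompt covering.

Score any specimen with muscle as a carcass. Score well-exposed, verifiably empty ones as moults, most securely where that carapace pattern appears. Leave the others unassigned, and note your grounds for each.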